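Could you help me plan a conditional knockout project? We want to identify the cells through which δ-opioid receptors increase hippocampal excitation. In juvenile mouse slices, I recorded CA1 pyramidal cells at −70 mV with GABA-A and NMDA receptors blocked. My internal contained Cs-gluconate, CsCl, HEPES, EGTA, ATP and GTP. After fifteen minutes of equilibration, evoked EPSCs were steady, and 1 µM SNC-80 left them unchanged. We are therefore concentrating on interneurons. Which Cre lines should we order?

Hold the order, because these recordings cannot exclude an action on pyramidal cells. Your internal lacks spermine. Dialysis removes the polyamines that restrain calcium-permeable AMPA receptors, so EPSCs can more than double during equilibration, even at −70 mV. δ agonists and tianeptine apparently relieve that same block, so washout can hide their effects.

1. Add 100 µM spermine to the internal, and interleave cells with your original solution. Results are mixed across laboratories, making this check essential.
2. Keep both blockers, and stimulate every ten seconds from break-in at about 20% of the maximal response.
3. Divide the mean EPSC at 10–15 minutes by that of the first 30 seconds. A stable cell gives about one.
4. Apply SNC-80 to an unpotentiated pathway, and measure after 10–20 minutes.

If EPSCs grow with spermine, perhaps by half, confirm the receptor with a δ antagonist and include a pyramidal-cell deletion. Before extending the project to µ agonists, whose direct action is disputed, also compare field responses with and without GABA-A blockade.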